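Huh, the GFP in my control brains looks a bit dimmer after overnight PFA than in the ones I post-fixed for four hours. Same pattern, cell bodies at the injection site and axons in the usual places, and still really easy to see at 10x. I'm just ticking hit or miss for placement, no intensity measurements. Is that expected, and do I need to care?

Yes, that's expected, and for scoring hit or miss you don't need to care. Longer PFA fixation takes a little off native GFP fluorescence and can raise the background, so overnight brains often look slightly dimmer. With the same pattern and a signal that's easy to see at 10x, your placement calls will be fine.

For future batches, pick whichever fixation time suits your day and use it for all groups, then move the brains into PBS or sucrose so they don't sit in PFA over a weekend. If one ever looks faint enough that you might call it a miss, turn up the exposure or do an anti-GFP stain before excluding it.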